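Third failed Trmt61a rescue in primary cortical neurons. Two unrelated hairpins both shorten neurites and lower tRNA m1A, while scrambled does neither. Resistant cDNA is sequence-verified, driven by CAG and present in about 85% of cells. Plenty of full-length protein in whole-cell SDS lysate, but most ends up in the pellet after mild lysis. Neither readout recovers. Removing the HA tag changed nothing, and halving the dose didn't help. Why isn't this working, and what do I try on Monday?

My best bet is that you're short of Trmt6. Trmt61a is the catalytic subunit of a heterotetramer with Trmt6, which it needs to bind tRNA. Expressed alone, it may have too little partner and aggregate, which fits your pellet. Knockdown may also have destabilised endogenous Trmt6, explaining why halving the dose didn't help. Two hairpins lowering m1A make off-target effects unlikely.

On Monday, start co-expressing resistant Trmt61a with Trmt6 from the same species, at about 1:1. Compare scrambled, knockdown, and knockdown with Trmt61a alone, Trmt6 alone or both, keeping total vector constant. Blot equivalent fractions of input, supernatant and pellet for both subunits at 48 to 72 hours. More soluble Trmt61a followed by recovering m1A would support the idea. Meanwhile, blot your existing lysates for Trmt6, and pilot the pair in HEK293T or Neuro-2a cells to save neurons.

The next possibility is that CAG is still far too strong, since twofold is a small reduction. If co-expression only partly helps, try a fivefold to tenfold lower dose, or a weaker promoter such as PGK or synapsin, aiming for near-endogenous levels.

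Also check that the pellet really means aggregation. The complex is largely nuclear, and mild lysis can leave nuclei intact. See where endogenous Trmt61a fractionates in control neurons, and re-extract with 300 to 400 mM salt plus Benzonase. If yours stays insoluble while the endogenous protein comes out, aggregation is likely. Diffuse nuclear staining rather than cytoplasmic clumps would argue against it.

If the protein becomes soluble but rescue still lags, look at timing. Mature tRNAs turn over slowly, so deliver the rescue with or before the hairpin and allow five to seven days. Judge m1A first, as neurites may have missed their main growth window.

Should all that fail, use CRISPRi or a 3' UTR hairpin with both subunits on one low-expression vector. Once rescue works, add a catalytically dead Trmt61a to test whether neurite growth needs the methylation.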